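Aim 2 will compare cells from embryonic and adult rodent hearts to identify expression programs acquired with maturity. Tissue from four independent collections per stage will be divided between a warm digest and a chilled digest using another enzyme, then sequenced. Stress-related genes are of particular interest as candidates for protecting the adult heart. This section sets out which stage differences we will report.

Each collection will also supply a piece homogenized at once, because two digests can agree on a response that both provoke. Zebrafish larvae transcribe heat shock genes even on ice, more likely in reaction to the procedure than as ongoing native activity. They also transcribe genes peculiar to the cold protocol, for which chilling and the protease are both plausible triggers. We will check whether heart tissue behaves similarly.

At each stage, replicate bulk digests will run with and without 10 mM 4-thiouridine for at least 30 minutes in darkness, avoiding prolonged exposure. Where feasible, intact pieces will be labeled equally long. After iodoacetamide treatment, new RNA shows T-to-C conversions. We will count those with base quality of at least 20, masking sites with over 25% mismatches or under ten reads.

Genes will be suspect if their labeling exceeds that of intact pieces or, failing that control, if they are highly labeled and enriched over homogenate. Negative results will require label uptake in other genes. We will report a stress program as maturational only if the homogenates support the stage difference.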